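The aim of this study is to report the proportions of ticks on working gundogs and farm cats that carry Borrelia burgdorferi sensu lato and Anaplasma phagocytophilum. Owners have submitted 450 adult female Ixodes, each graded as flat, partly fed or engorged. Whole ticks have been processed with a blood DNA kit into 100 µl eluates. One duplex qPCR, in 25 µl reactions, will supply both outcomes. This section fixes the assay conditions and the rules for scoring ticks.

Every tick will be assayed in two wells containing 2 µl of undiluted extract each, regardless of feeding grade. Larger inputs promise greater sensitivity, but purified extracts of host-collected ticks, flat ones included, can suppress amplification altogether and so lower apparent prevalence.

Experience elsewhere is inconsistent, so the volume will be verified locally before prevalence is calculated. We will draw 48 test-negative extracts, eight from each combination of host and feeding grade. Each will be run at 2, 5 and 10 µl in master mix spiked with both targets, with a spike-only control on each plate.

The primary validation outcome is the number of undetected spikes for each organism at each volume. Cq is secondary, because reactions that survive usually look normal. The organisms are scored separately because their susceptibility can differ. A volume passes only with zero failures, which puts the upper 95% limit at about 3/48, or 6%. If 2 µl fails, we will go lower and repeat the affected negatives.

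The report will note that duplicate wells detect at best 98% of ticks yielding 100 copies, and fewer with lighter loads.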